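Bafilomycin is supposed to show where a vanishing protein goes, by stopping its digestion in lysosomes. But prolonged treatment can strand the protein in the Golgi, probably because the pump it inhibits works there too. You then underestimate lysosomal delivery.

Neuroscientists meet something similar when they block N-type calcium channels to measure their share of calcium entry. Those channels activate potassium channels, so the spike widens and calcium rises. Each drug alters a second process behind the readout.

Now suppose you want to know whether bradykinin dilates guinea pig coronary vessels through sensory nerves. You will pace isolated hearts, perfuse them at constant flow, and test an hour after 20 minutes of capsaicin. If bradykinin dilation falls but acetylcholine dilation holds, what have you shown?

You have removed one member of a coupled pair and assumed that its partner carried on. If both promote the response, you can overcredit the first. Your nerves are the calcium channels, and the endothelium is their partner, although here the partner helps the response. So suspect an inflated neural share.

In rat mesentery, capsaicin releases CGRP, which nearly wipes out stimulated nitric oxide production within an hour. Prostanoids fill in, and acetylcholine looks fine. Hearts need their own check. Measure acetylcholine-evoked nitric oxide directly after capsaicin or vehicle. Then repeat your bradykinin comparison at matched tone, with nitro-L-arginine and indomethacin blocking both pathways. A remaining difference supports nerves. If it vanishes, nitric oxide loss could explain everything, although the two might act in series.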